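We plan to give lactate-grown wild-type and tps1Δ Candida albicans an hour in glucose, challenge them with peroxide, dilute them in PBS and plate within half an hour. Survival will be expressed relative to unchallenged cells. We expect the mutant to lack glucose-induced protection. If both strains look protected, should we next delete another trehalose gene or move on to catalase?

Look first at the interval between challenge and plate, when your cells are alive and in unfamiliar surroundings. Cells react quickly to routine manipulation, and the reaction gets recorded as their nature. Simply replating bone precursor cells, for example, raises a stress signal for hours, which may hide a drug's effect.

Your equivalent is dilution. Lactate-grown tps1Δ cells lose viability within 20 minutes in PBS, apparently from hypoosmotic shock. If glucose helped peroxide-injured cells through that shock, you would see false protection and wrongly dismiss trehalose. The bias could also run the other way.

Normalising cannot be trusted to remove it, so repeat the assay before changing genes. Compare 30-minute recovery from PBS, growth medium and 1 M sorbitol for every strain and treatment. Provided sorbitol recovers well, use it for all dilutions and washes. Use prototrophic strains too, and lower the mutant's peroxide dose. With these three changes together, glucose fails to protect the mutant, though the diluent's own contribution is unsettled.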